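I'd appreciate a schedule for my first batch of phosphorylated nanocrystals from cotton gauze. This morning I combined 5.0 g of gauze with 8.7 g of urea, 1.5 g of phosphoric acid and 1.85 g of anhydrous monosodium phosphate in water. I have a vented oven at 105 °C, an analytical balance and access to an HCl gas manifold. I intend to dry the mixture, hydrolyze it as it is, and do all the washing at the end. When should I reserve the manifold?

Most people would heat until the gauze looks dry, but that point comes long before the urea has decomposed. Gassing it then turns even pure white material black in moments at room temperature, and the color will not wash out. Reserve the manifold for after a three-day cure.

1. Tare the dish and note your 17.05 g of dry solids. Losing the urea should leave about 8.35 g, or slightly more with retained ammonia.

2. Hold at 105 °C and weigh two or three times daily. Keep going when the straight-line loss ends, because labile products are still breaking down. Stop once successive weights barely change near your target, probably on the third day.

3. Blend the gauze and leave it in room air to gain about 6% moisture.

4. Try a few fibers in HCl, as no safe residue level has been established. If they blacken, give the remainder more oven time.

5. Otherwise, hydrolyze at about 1.1 bar for four hours. Flush, suspend, bring to pH 6.5, wash below 50 µS/cm and disperse in a microfluidizer.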